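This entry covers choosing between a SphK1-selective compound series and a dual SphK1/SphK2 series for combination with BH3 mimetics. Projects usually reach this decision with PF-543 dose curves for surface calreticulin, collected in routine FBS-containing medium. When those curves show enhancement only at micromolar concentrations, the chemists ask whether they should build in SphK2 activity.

1. **Repeat the curves in delipidated serum before committing.** Ordinary FBS provides sphingosine-1-phosphate (S1P), which may conceal SphK1 inhibition and make dual activity look necessary. Plate for 24 hours in complete medium, rinse, and treat in 5% delipidated FBS beside an ordinary FBS control.
2. **Keep each stimulus submaximal.** Delipidation can sensitize cells, so begin around 0.25 µM ABT-263 plus 0.125 µM AZD-5991 for 20–24 hours.
3. **Titrate PF-543 with and without stimulus.** Focus on 100 nM, because SphK2 engagement takes roughly 1.25–2.5 µM.
4. **Normalize within each medium.** Baselines may differ, so divide the combination signal by its own stimulus-only signal.
5. **Decide from the delipidated arm.** Nanomolar enhancement keeps the selective series in contention. A persistent micromolar requirement despite confirmed SphK1 inhibition warrants investigating SphK2 and off-target effects.
6. **Verify before funding synthesis.** Masking is an unproven explanation drawn from one cell line. Check genetically in delipidated serum, and add back albumin-bound S1P at the ordinary medium's measured concentration. Nanomolar efficacy may not survive S1P-rich conditions in vivo.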